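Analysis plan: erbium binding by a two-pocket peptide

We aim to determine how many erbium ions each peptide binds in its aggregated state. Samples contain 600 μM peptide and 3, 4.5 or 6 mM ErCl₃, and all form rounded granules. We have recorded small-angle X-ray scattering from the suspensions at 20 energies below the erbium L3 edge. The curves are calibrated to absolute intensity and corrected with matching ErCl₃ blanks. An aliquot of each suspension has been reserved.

The energy-dependent signal arises from all erbium concentrated in a granule, whether coordinated or accumulated as salt. Blanks leave that local salt uncorrected, so a homogeneous peptide–erbium fit could overstate binding by an order of magnitude.

We will therefore model lognormal spheres containing peptide·Erₓ (phase 1), ErCl₃ (phase 2) and water, and take stoichiometry solely from x.

1. We will separate I = I_S + 2f′I_C + (f′² + f″²)I_R at every q.
2. Volume fractions φ, mass densities d and formula masses M will give nᵢ = φᵢdᵢN_A/Mᵢ.
3. Electron counts Z will give Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)(0.334 e/Å³), while n_Er = xn₁ + n₂.
4. We will jointly fit I_S = Δρ²P, I_C = Δρ·n_Er·P and I_R = n_Er²P, where P is the spheres' unit-contrast intensity, varying composition, sizes and particle concentration.
5. Because both phases share one form factor, we will profile chi-squared over x under several plausible density and fraction bounds.

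The salt phase is inferred, so reserved aliquots will be pelleted, washed and assayed by ICP-OES and ultraviolet absorbance. That ratio will take precedence if the profile is flat.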